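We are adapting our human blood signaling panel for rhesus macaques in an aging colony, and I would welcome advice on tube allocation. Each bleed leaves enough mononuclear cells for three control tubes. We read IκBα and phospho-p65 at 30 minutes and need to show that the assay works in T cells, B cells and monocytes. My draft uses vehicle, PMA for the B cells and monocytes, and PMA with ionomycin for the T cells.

In human blood cells, PMA alone switches on NF-κB across essentially the entire T cell population, just as in B cells. Protein kinase C can engage IκB kinase without the added calcium signal needed for cytokines. Monocytes, however, give no robust PMA response at 30 minutes. Your draft probably covers lymphocytes twice and leaves monocytes unvalidated.

Spend your three tubes on vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS, all at 37°C. Confirm that your antibodies recognize rhesus targets after fixation and methanol. Then judge each lineage against its vehicle by reduced IκBα together with increased phospho-p65. Your working prediction is a shift of all T and B cells with PMA, and of monocytes with LPS.

That prediction is borrowed from a small amount of human evidence, so pilot it in macaque cells beside an overnight-rested human sample. Should many T cells fail to move, examine the PMA aliquot, warming and fixation before concluding that this species needs ionomycin.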